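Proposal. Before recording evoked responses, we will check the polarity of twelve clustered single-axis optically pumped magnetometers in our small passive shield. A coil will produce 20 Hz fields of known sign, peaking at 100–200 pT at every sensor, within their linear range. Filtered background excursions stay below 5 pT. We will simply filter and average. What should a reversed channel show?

Review. This plan leaves shared interference in the data, which matters when it is large enough to compete with the signal. For weak brain responses, removing uniform fields by homogeneous field correction can improve signal-to-noise ratio even while halving amplitude, because the noise falls further.

That interference may well be present here too. However, you are asking only for a sign, and a 5 pT excursion cannot reverse a peak of at least 100 pT.

A reversed channel will show a clear waveform opposite to its predicted one, while the others will match their predictions. Filter and average as proposed, compare each channel's sign with the coil's known field, and correct any that are inverted.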